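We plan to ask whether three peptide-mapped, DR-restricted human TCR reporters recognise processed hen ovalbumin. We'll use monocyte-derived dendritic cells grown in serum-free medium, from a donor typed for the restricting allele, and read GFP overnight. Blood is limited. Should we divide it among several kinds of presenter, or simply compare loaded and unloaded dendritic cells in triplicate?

Donor compatibility would normally come first, but your typing settles it. The other thing to ask of any add-and-compare design is whether the control has a supply of its own. With a self protein such as Ro60, dendritic cells may display their own copy, activating a reporter before loading and flattening its fold response. That is when weaker presenters earn their place.

It requires the cells to express the antigen, however. Human cells have no ovalbumin gene, so your unloaded wells really do lack it.

Take the second option, since dendritic cells are the most sensitive presenters. Load during overnight LPS maturation, use 50,000 with 50,000 reporters, and include your usual peptide and irrelevant-TCR controls. Read a specific rise over unloaded cells as recognition.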